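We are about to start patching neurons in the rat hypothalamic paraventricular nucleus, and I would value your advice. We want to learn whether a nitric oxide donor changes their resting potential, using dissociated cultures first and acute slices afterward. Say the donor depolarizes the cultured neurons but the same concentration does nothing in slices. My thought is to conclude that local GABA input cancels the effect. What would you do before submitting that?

That conclusion would name a circuit while overlooking the slice's own NO supply, and this nucleus is rich in NO synthase. In excised Helisoma snail ganglia, the enzyme's activity conceals a donor-induced depolarization of B19 neurons, which reappears after inhibition. Your rat cells may differ, but I would test this first.

Preincubate slices with synthase inhibitors. The snail treatment is 1 mM L-NAME plus 100 µM 7-nitroindazole for 1 to 2 hours, so start there and verify that it suppresses NO production in your tissue. Keep companion slices in vehicle for just as long. Measure resting potential, then give both sets the concentration that worked in culture. The donor will still release NO with the enzyme blocked.

If only inhibited slices respond, report masking by endogenous synthesis. GABA could still be involved, since native NO might sustain that input. If neither set responds despite confirmed block and donor penetration, pursue synaptic input and culture-related changes. Hold the manuscript until you have run the inhibitor comparison.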